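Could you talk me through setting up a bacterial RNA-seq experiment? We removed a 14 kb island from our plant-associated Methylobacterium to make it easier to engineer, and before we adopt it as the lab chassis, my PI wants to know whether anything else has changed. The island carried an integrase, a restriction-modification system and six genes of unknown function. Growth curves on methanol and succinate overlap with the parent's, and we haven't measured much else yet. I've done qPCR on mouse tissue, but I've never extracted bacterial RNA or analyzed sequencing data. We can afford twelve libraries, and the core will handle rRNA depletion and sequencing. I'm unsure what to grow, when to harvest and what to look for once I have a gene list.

I'd compare parent and deletion on methanol and succinate, with three independent cultures each. Losing the methyltransferase could alter expression without affecting growth.

1. Start from separate colonies, preadapt to each substrate and harvest at the same mid-exponential OD, around a third of maximum.
2. Mix 2 to 5 ml immediately with two volumes of RNAprotect Bacteria, wait five minutes, pellet and freeze. Bacterial mRNA turns over in minutes.
3. Bead beat, column purify and DNase treat, processing both strains together. Practice on spare cultures, aiming for 500 ng. Methylobacterium's 23S rRNA can be naturally fragmented, so judge traces rather than RIN alone.
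4. Request 10 million stranded reads per library, and confirm that depletion suits high-GC bacteria.
5. In Galaxy, run fastp, Bowtie2 against the parent genome, featureCounts and DESeq2. Check that replicates cluster by PCA and island genes lack reads in the mutant.
6. Compare strains within each substrate, starting with twofold changes at adjusted p below 0.05. Prioritize whole operons, genes flanking the deletion, SOS and prophage induction, motility and surface polysaccharides. Check any upregulated nuclease too: losing a methyltransferase can derepress one that cuts methylated plasmids, though how often is unknown.

A few modest changes in other genes wouldn't put me off. Follow up coherent patterns with qPCR on fresh cultures and a matching phenotype assay. Confirm that transformation improved, using plasmid from ordinary and dam/dcm-negative E. coli in both strains. If only the mutant strongly prefers unmethylated plasmid, try restoring the methyltransferase alone. Before adopting the strain, also resequence it and compare plant colonization, which flask cultures can't vouch for.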